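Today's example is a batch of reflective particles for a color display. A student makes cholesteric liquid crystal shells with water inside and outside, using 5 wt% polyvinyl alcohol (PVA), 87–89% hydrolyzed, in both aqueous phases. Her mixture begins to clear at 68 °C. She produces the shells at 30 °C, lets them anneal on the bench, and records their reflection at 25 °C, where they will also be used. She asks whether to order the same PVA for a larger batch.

She should order the same grade and carry on. It is more surface-active than highly hydrolyzed PVA and protects shells well while they remain cholesteric. We would choose differently if her shells were to become isotropic and then cool, because with this grade they can burst within seconds as order returns. That history calls for at least 98% hydrolysis. But look at her temperatures. Her warmest step is 38 K below clearing, far from both the transition and the anchoring change just beneath it. The usual recipe suits her job.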